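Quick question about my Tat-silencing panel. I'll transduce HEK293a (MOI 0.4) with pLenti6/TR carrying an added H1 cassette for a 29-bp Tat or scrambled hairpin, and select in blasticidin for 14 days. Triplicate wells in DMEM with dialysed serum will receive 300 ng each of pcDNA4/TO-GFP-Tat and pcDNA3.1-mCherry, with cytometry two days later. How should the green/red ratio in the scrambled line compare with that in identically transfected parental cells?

A scrambled hairpin shouldn't target GFP-Tat, and any general burden from integration or hairpin expression should affect both colours and largely cancel in the ratio. So does anything in the vector act on green alone? Yes, the backbone does. pLenti6/TR constitutively expresses the Tet repressor, and pcDNA4/TO has two tet operators in its CMV promoter, whereas pcDNA3.1-mCherry has none. After 14 days in blasticidin, essentially all the surviving cells should carry the repressor, and medium with dialysed serum supplies no tetracycline to release it. Parental cells have no repressor, so they'll express GFP-Tat freely.

Transient transfection delivers many plasmid copies, so I'd expect some leak, but the repression would still look like strong silencing in both hairpin lines. Add doxycycline at around 0.1–1 µg/mL to all wells, including parental, from transfection onwards, or move GFP-Tat to a promoter without operators. Then judge the Tat hairpin against scrambled.

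As planned, the scrambled line's green/red ratio will be well below the parental ratio, probably by severalfold or more, because of Tet repression.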